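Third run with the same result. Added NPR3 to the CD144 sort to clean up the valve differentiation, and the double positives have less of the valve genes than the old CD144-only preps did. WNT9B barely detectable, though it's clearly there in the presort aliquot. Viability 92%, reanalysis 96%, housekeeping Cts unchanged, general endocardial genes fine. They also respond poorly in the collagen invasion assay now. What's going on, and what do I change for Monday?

Your NPR3 gate is probably discarding the valve cells. NPR3 marks chamber endocardium but not valve endothelium, so selecting for it would preserve general endocardial genes while losing WNT9B and the invasive cells. Sort damage is unlikely with your quality checks. Try LEPR instead, which marks both, and exclude vascular cells with CLDN5.

For Monday, split one batch:

- Collect CD144+ LEPR+ CLDN5− cells, keeping CLDN5+ cells for comparison and setting the gates with fluorescence-minus-one controls. Use antibodies against extracellular epitopes and a vascular positive control, since many CLDN5 antibodies miss live cells.
- If those antibodies can't arrive in time, collect CD144+ cells as NPR3-high, NPR3-low and NPR3-negative fractions.
- Keep a CD144-only sort as your benchmark and for any experiment that can't wait.
- Include NPR3-stained cells sorted on CD144 alone, to test the smaller possibility that the antibody or extra handling is responsible.
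- Lyse some of each immediately for WNT9B, your other valve genes, NPR3, LEPR, CLDN5 and APLN, and put equal numbers onto collagen.

I'd expect WNT9B and invasion to turn up in the LEPR+ CLDN5− fraction. Confirm that before making it your gate, since it retains chamber cells and isn't established across lines. The NPR3-low or negative fraction should also recover valve cells, but watch APLN, because vascular endothelium also lacks NPR3. If no fraction beats the benchmark, return to CD144 alone and work on the valve induction.

If you saved any NPR3-negative cells or RNA from those three runs, a WNT9B qPCR could settle this before Monday.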